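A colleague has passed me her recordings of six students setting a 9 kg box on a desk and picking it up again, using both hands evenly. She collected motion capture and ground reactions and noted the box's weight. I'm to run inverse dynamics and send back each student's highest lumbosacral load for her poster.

I should verify every peak in the first or last quarter of handling before sending it. The desk shares the weight there, so hand forces calculated from mass tend to push peaks towards pickup or placement and raise them, by up to roughly 25%. I'll distrust trials whose largest vertical pelvis residual, the model's artificial support force, reaches 5% of peak net external force, even when averages look fine. Since not every lab finds this effect, I'll borrow force-sensing handles and test it on our box.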